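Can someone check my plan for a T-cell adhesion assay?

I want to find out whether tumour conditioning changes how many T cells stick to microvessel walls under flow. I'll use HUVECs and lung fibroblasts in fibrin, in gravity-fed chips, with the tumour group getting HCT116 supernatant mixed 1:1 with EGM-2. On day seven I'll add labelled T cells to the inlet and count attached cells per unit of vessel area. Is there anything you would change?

A quick count could suggest that conditioning suppresses adhesion when the T cells simply never reached the vessels. Once this supernatant makes up half the feed, networks develop extreme geometry and don't perfuse consistently. Tuning the mix for peak αvβ3 in plates also pushes you into that range.

Cut it to one-third, which leaves vessels perfusable and about 50% broader than controls. Use full EGM-2 for the first 24 hours, remove VEGF and FGF, and introduce supernatant at 48 hours with the other supplements at normal final strength. Rehearse with a few chips each at none, one-third and one-half, alongside a one-half cell-free DMEM and serum control. Compare diameters and dextran passage on day seven.

Is one-third certain to work? No. It works with these cell types, but the upper limit comes from qualitative observation, and supernatant prepared another way may have a different one. If untreated chips flow and one-third chips don't, dilute further. If one-third gives wider vessels that consistently pass dextran, use it for your T cells.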